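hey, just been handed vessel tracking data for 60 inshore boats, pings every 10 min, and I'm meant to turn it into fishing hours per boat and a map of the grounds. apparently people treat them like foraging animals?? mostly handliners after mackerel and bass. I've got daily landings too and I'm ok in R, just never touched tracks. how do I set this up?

Yes, the same logic works: boats steam quickly and directly, then slow down to fish. I'd use a hidden Markov model (HMM), which labels each step from its length and turning angle. Try five boats first, using sf and momentuHMM.

1. Clean the pings. Sort by boat and time, remove duplicates and impossible speeds, and project to the local UTM zone.
2. Split them into trips. Remove points within roughly 200 to 500 m of harbours and moorings, checking that this doesn't erase fishing marks. Break tracks at gaps over 30 minutes and interpolate the rest to exact 10-minute intervals.
3. Run prepData with one ID per segment and plot the speeds. One knot is about 309 m per step.
4. Use fitHMM with gamma steps and von Mises angles. Start with two states near 1 and 7 knots, converted to step lengths, and try about 20 starting sets. Exact zero steps need a zero-mass parameter.
5. Label steps with viterbi and plot the trips. Trolling for bass at roughly 2 to 4 knots may need a third state. Tidal drifts can be straight, and short runs back up the drift can look like transit, so decide whether those count as effort.
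6. Count fishing steps per boat and divide by six for hours. Sum those hours in roughly 500 m cells for the map.
7. Check against landings. Catch with no fishing hours suggests missed activity or pings, although fishing with no catch can be real. Having a few skippers review their tracks is the best cheap validation.

If the speed histogram has two clear humps, a cutoff in the trough may do just as well, and it's a good fallback if the HMM struggles. Analyse any potters or netters separately because their patterns differ.

Report tracking coverage alongside hours so that faulty units don't look like idle boats. Before sharing maps, hide cells used by fewer than three to five boats, since fishing marks are commercially sensitive.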